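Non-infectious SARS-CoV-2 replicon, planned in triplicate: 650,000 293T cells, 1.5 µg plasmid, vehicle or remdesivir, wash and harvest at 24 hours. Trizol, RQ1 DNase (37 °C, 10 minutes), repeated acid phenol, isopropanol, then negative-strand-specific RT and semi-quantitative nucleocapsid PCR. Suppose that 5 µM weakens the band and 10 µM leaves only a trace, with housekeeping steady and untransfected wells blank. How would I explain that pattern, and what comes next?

Negative-strand RNA is made by the viral polymerase, which remdesivir inhibits, so the band should fade as the dose rises. Steady housekeeping argues against unequal RNA input or gross cell loss, and blank untransfected wells argue against reagent contamination.

Could surviving plasmid be supplying the band? It carries the nucleocapsid sequence, but DNase followed by repeated acid phenol extraction should remove nearly all of it. More decisively, every transfected well received the same 1.5 µg, and remdesivir does not remove plasmid DNA. Carryover would give a similar background at every dose, so it can contribute no more than roughly the trace seen at 10 µM. It cannot explain the much stronger vehicle band.

If the triplicates agree, the next step is a wider dilution series by strand-specific RT-qPCR, with the usual no-RT controls and parallel viability measurements, to obtain an EC50 that band intensities cannot provide. The pattern indicates that the replicon is synthesising RNA and that remdesivir inhibits this dose-dependently, with strong suppression at 10 µM.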